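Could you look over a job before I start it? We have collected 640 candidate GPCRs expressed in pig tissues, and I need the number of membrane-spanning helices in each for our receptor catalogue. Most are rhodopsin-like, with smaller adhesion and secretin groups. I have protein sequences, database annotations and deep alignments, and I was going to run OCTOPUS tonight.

Running one respected predictor is customary, but it assumes that general accuracy carries over to your family. Related sequences repeat the same errors, so a strong tool may get only about half right, even with deep alignments and a textbook fold. Experience varies between labs, and rankings can flip, so test locally.

Estimate the expected seven-helix fraction from curated records. Trim transit and signal peptides, fixing the N-terminus as non-cytosolic after signal removal. Above all, score several different algorithms on well-characterized receptors from each of your three groups.

Then combine them, weighting each by per-protein accuracy (0 to 1). Add experimental topologies at a weight of about 20, from homologs exceeding 40% identity and 80% of query length with every helix aligned. Use each label's share of the total weight at each residue to constrain a topology hidden Markov model.

Review unexpected counts, disagreements, and best paths whose mean posterior probability is below about 0.85, recalibrating that threshold on your receptors.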